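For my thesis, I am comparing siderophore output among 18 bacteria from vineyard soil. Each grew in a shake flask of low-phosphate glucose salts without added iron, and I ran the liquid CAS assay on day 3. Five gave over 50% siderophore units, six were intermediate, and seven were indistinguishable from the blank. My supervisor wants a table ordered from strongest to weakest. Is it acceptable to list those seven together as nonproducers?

For now, you can only label them "not detected on glucose at day 3." The order of the other eleven is provisional too. Carbon source can shift siderophore output severalfold or make it disappear. Some pseudomonads look inactive on glucose and do very well on succinate, whereas other bacteria need glucose to show their capacity. There is no established best substrate, so your table needs a column for each.

Start again from precultures in rich broth. After three saline washes, transfer each strain into M9-type medium with no added iron, using one flask with 20 mM glucose and another with succinate. Run them together. Equimolar succinate provides a third less carbon, so use 30 mM if you want them matched. A further flask with 5 mM benzoate is worthwhile, as some strains do best on it.

Check your phosphate on a few strains as well. Lowering it protects the assay but can reduce titers as much as roughly threefold, possibly in part through weaker buffering. Grow them at about 70 mM and at a tenth of that, note biomass and final pH, and adopt the higher level if output improves.

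Collect supernatant on days 3, 5, and 9 to catch both early peaks and slow starters. With full phosphate, mix one volume of supernatant with four of water, and treat the sterile medium blank identically. Dilute further if readings are outside the linear range. Prepare desferrioxamine B standards in medium of the same dilution, and verify that this medium gives the same CAS reading as water. Return to low phosphate where dilution erases a faint signal.

Add reagent, let the absorbance at 630 nm settle, and calculate (blank − sample)/blank. Read the concentration from your standards and multiply by the dilution factor.

Order the table by each strain's best value, grouping similar ones because the assay is semiquantitative. Finally, check the negatives on CAS agar. A halo, or poor growth in the flasks, means you should try another medium.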